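Inducible degradation tags reveal a protein's role by removing it on demand. In Toxoplasma, though, a fluorescent version can weaken a kinase beforehand, probably through its size. The parasites already glide poorly, and removal makes no further difference, which hides the kinase's contribution.

Chemical labels for mass spectrometry can also hide things. Labelled phosphopeptides may wash through a metal-based trap that captures unlabelled ones, although what is recovered looks pure. The mechanism is uncertain, but both procedures assume that labelling leaves behaviour unchanged.

**Worked case**

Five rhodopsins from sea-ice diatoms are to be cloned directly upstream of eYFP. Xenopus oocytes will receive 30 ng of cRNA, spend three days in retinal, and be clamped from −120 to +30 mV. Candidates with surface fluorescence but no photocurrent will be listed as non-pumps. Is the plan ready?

This plan also lets a labelled form speak for the original, although attachments can suppress activity unnoticed. Pumping could vanish like the kinase's contribution, with fluorescence as falsely comforting as peptide purity. The list could then include real pumps.

Direct C-terminal tagging can abolish photocurrent, on evidence from essentially one rhodopsin. A small epitope, useful for the kinase, is no safeguard here. The plan needs two more constructs before any negative is scored: untagged protein and, because delivery may also fail, one with the gastric H+/K+-ATPase β-subunit leader and the Kir2.1 Golgi trafficking signal separating rhodopsin from eYFP. Record them in the same batches.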